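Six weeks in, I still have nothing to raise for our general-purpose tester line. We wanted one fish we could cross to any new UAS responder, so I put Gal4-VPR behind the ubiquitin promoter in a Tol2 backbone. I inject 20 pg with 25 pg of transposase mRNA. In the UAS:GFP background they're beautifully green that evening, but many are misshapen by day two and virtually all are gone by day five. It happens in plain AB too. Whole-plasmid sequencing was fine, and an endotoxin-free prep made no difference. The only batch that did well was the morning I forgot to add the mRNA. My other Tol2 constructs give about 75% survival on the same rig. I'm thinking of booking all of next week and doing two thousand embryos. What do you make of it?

Don't book the week. Ubiquitous Gal4-VPR is almost certainly killing them. Transposase gives you widespread, lasting expression, which explains why the batch without it lived, and the AB deaths rule out GFP. More injections would mostly select for weak or silenced insertions.

Gal4's DNA-binding domain is probably to blame, so milder versions such as Gal4FF or KalTA4 may fail too. I'd request an established broad or heat-shock Gal4 line, or rebuild behind hsp70l and start with one hour at 37°C on day two. Tamoxifen-inducible KalTA4-ERT2 is another option. Pilot a hundred embryos at 5 to 10 pg beside a construct you trust and check that expressing larvae survive and feed.

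QF-VPR is similarly strong and much better tolerated, but only helps if you can move your responders from UAS to QUAS. I'd make that line inducible too.

Meanwhile, you can test new responders by injecting Gal4FF or KalTA4 mRNA, starting around 10 to 25 pg, and scoring the next day. That may be all the tester you need.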